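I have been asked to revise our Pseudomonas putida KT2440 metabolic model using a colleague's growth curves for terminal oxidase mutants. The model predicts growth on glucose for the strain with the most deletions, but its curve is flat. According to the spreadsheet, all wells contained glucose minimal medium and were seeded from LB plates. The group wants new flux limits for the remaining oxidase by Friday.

If I force the model to match this zero, every later prediction will assume that the remaining oxidase cannot sustain growth. Yet the strain made colonies on LB, and all I know is that it failed when nutrients and physical format changed together.

That can mislead. Bordetella bronchiseptica left with only Cta1 will not start in defined broth from blood agar, but does well after growing on the solidified broth. It is one qualitative case in another genus, so I need a bench check before assuming anything similar here.

I will ask for mutant and parent to be restreaked once on the identical glucose medium with 1.5% agar. We will then seed wells to the same OD600 from these plates and from LB, using three colonies per condition, and follow turbidity and colony counts.

Should only the minimal-plate inoculum grow, I will fit to rates from that route for both strains, once sequencing shows no suppressor. Should both mutant inocula fail, I can reasonably model a defect in this broth. Until then, I am leaving the flux limit alone.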